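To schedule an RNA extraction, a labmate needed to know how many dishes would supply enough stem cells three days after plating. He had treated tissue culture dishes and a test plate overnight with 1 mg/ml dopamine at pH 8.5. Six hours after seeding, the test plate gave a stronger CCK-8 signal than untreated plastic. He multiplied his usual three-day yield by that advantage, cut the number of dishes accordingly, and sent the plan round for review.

Scaling the usual yield by an early reading assumes that cells divide equally fast on both surfaces, and here they probably will not. The six-hour advantage reflects attachment. Where plastic already supports growth, a substantial layer of bare polydopamine tends to slow division. Its lead lasts around 12 hours, and the signal slips beneath the control over 24–72 hours. He is likely to harvest fewer cells per dish than usual.

The slowing is not reported everywhere, so he should measure it before committing. Seed coated and untreated 96-well plates at up to about 4,000 cells per well, and collect CCK-8 readings and DNA-based counts at 6, 24, 48 and 72 hours. Blank-corrected signal per cell should stay similar, showing that the shortfall lies in cell number. Adding free polydopamine to ordinary cultures would miss it, since cells must touch the coating.

For exponential growth, calculate doubling time as elapsed time × ln 2 / ln(final count / initial count). Project the harvest from the coated surface's own attached count and doubling time, then divide the required cells by that yield per dish.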